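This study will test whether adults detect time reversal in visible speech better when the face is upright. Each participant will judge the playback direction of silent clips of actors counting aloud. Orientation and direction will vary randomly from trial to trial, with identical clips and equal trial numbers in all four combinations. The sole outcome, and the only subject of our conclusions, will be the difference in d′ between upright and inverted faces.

A blocked control would be needed to attribute bias or speed differences to face processing, because those appear with interleaved orientations and are not evident with separate blocks. Our conclusions concern only sensitivity, whose upright advantage is similar under both arrangements. We will therefore retain full randomisation.

For each participant and orientation, we will calculate d′ = z(H) − z(F), where H and F are the proportions of forward and backward clips called "forward" and z is the inverse cumulative normal. We will report the mean paired difference with its confidence interval.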